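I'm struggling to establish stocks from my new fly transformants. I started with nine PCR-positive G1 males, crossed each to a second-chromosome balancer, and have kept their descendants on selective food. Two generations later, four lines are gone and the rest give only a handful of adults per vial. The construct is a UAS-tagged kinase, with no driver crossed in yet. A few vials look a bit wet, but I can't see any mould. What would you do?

I'd move every surviving line onto fresh, drug-free food today. My best bet is that continuous selection is costing you too many flies: it kills all noncarriers, and single-copy carriers can struggle too. Tip the adults over, add a little yeast, and keep the old vials for late emergers. Outcross the weakest lines to healthy flies.

Once numbers recover, split each line's cross between plain food, half dose and full dose, with nontransgenic controls. That helps separate these causes:

1. If carriers thrive only with less drug, the dose is too high for those insertions. Use the lowest dose that kills the controls, and only when you need to identify carriers. If the resistance gene is Hsp70-driven, especially for hygromycin, it may need inducing, so also try 37°C for 30 minutes on days 1, 3, 5 and 7 after setup.
2. If even the plain vials do badly, suspect the food or small cultures. Sparse larvae let bacterial slime take over without visible mould. Use about ten females per vial, flip every few days, and let any drug solution dry in first.
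3. If carriers remain scarce beside healthy siblings on plain food, the kinase may be leaking without GAL4. Keep those lines heterozygous, try 18 to 20°C, and consider a less leaky vector or landing site.

Also confirm that each insertion is on the second chromosome, since otherwise your balancer won't hold it. Until then, follow it by PCR or a visible marker. Properly balanced stocks need no drug.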